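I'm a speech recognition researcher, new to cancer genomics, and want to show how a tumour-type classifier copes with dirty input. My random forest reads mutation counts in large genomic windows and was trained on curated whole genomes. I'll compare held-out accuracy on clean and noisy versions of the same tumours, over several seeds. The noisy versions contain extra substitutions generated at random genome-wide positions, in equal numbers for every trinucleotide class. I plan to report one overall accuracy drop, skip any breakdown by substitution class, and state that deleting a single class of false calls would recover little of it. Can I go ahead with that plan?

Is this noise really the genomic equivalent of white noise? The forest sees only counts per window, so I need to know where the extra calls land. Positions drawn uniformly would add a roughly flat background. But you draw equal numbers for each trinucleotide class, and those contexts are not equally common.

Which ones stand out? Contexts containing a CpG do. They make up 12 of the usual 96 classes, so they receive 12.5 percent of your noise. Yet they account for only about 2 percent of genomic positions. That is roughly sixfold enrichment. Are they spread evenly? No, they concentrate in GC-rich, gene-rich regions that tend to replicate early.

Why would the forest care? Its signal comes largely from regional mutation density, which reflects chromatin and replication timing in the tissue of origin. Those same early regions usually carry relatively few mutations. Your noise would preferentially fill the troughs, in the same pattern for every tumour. But would deleting one class undo that? Each of the 96 classes supplies about one percent of the false calls, scattered across the genome. Even if I delete a CpG class, eleven others with much the same regional preference remain, along with the other 84. The background may be uneven, but it keeps nearly the same height and shape.

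Could the forest be especially sensitive to the class removed? It never sees class labels, only window totals, and those would barely move. A few borderline predictions might flip, which would not repair a substantial drop.

When would I expect a large recovery? A real calling pipeline can produce one recurrent artefact that dominates its errors. Your generator rules that out by giving every class an equal share and placing the calls at random.

So yes, go ahead. Report the overall drop across seeds, skip the breakdown, and state that for this simulated noise, deleting any single class should recover little of it.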